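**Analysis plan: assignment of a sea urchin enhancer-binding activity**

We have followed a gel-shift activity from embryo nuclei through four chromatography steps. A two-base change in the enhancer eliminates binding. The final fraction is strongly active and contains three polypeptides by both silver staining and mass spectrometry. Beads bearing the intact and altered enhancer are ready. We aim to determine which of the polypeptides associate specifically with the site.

Proteins enter a bead eluate either by recognizing the site or by adhering to DNA and matrix generally. In complex fractions, the second group can swamp the first, while traces of the factor in the control make list subtraction unsafe. That is when it pays to preclear each half on one bead type and capture from its supernatant on the other. Our fraction has only three polypeptides, each directly measurable, so we will use a single parallel binding step.

Equal aliquots will be incubated with wild-type and mutant beads at matched DNA loading, washed identically and eluted with salt. We will perform three replicates and measure each polypeptide in the input, supernatant and eluate.

The primary outcome will be the ratio of wild-type to mutant recovery for each polypeptide. Detection on mutant beads will not be grounds for exclusion. Consistently enriched polypeptides will be translated in vitro and assayed separately and together. An assignment will require reproduction of the native shift and competition pattern, along with an antibody supershift of the native complex.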